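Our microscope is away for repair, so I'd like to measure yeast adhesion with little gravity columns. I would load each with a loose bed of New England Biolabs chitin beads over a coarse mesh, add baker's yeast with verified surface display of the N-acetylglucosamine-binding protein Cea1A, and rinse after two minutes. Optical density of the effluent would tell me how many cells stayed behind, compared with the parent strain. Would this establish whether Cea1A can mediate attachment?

Partially digest the beads before you pack them. In brief tube assays, baker's yeast bearing Cea1A bind these beads efficiently after chitinase treatment, but show no specific binding without it. Your columns use the same cells, beads and short contact, so a functional strain could run straight through.

1. Keep some beads untreated, and give the rest mixed endo- and exochitinases from *Trichoderma viride*. You will have to find the dose yourself. Begin with 0.1–1 mg/mL at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes.
2. Wash thoroughly, because liberated sugars could compete for Cea1A.
3. Pack equal beds from each preparation. Run both strains separately in SC-4 yeast medium with 10 mM CaCl₂.
4. Calculate the retained fraction as one minus recovered cells divided by loaded cells, using optical density times volume for each.
5. Cea1A clumps cells, and trapped clumps would look like adhesion. Resuspend each bed, let the beads settle briefly, and include the free cells in your recovered total.

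Use the digest that best separates the display strain from its parent.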